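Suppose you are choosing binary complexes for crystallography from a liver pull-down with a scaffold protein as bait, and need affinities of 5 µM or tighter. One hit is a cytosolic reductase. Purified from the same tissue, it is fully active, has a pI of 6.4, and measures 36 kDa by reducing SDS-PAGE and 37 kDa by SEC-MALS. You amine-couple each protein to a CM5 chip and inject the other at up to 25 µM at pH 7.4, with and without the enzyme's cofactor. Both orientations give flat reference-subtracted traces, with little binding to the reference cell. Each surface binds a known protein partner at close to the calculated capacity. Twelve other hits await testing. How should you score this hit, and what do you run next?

This reductase came down from liver lysate, where it could have touched the scaffold directly, ridden on another protein or stuck to the beads. The pull-down therefore never promised a binary complex, and I need to decide whether a real one could have been lost on the way to the sensorgram.

Purification comes first. The enzyme is from the same tissue, so missing native modifications are an unlikely excuse. It is fully active, and 36 kDa on the gel against 37 kDa in solution indicates a folded monomer. There are no subunits to wash away during acidic coupling or regeneration, and a pI of 6.4 permits ordinary preconcentration conditions.

On the chip, amine coupling could denature either protein or bury its binding face. However, both surfaces bind known partners at nearly the calculated capacity. Those partners might use different sites, but each protein has also served as the unmodified analyte, so masking would have to be almost complete in both orientations.

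During injection, the analyte could disappear into the matrix or give a background that cancels real binding. The quiet reference cell argues against both, and a mildly negative enzyme should not be seriously excluded from dextran at ordinary salt concentrations. Cofactor dependence has been tested. At 25 µM, a 5 µM interaction would occupy about 83 percent of available sites, which should be obvious with proteins this large. Even rapid dissociation would leave a square response during the injection.

I would score this hit as negative for direct binary binding at the required affinity, drop it from the crystallography list and run the next twelve hits through the same assay. My only precaution would be to keep injecting the known partner periodically to confirm that the scaffold surface stays active. A weak or bridged association in liver remains possible, but I am quite confident that this pair does not meet the cutoff.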